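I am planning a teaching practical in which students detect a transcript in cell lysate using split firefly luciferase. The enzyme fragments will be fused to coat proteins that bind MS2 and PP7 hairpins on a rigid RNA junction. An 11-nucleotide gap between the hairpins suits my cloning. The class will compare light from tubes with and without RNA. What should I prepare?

Prepare several tags before committing. With split NanoLuc in lysate, one rigid scaffold is bright at 3 nucleotides, dark at 11 and partly restored at 21, so check for a similar dip with firefly.

Start from M-3-P (MS2, three nucleotides, PP7), which also works with split firefly in lysate. Titrate RNA, since excess dims the reaction. Below that level, compare equal amounts of 3-, 5-, 7-, 11- and 21-nucleotide versions alongside no-RNA, binding-defective and flexible-tag controls. Unless yours nearly matches the best and clearly beats the negatives, give the students the brightest.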